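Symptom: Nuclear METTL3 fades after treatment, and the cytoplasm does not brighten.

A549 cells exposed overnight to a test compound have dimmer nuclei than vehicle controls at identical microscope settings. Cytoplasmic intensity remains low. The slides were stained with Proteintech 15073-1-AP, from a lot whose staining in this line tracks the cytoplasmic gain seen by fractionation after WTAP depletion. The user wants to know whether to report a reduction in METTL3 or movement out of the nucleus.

**Interpretation:** Take the images at face value. They show less nuclear METTL3 with no detectable cytoplasmic accumulation.

This pattern can mislead when the stain is Abcam ab195352. That antibody gives little cytoplasmic signal in fixed cells even when the protein is there, so relocation can masquerade as loss. These slides were stained with 15073-1-AP, and the lot already detects cytoplasmic gain in this cell line. There is no reason to replace the antibody or to suppose that it has overlooked a pool.

**Action:** Carry on with routine quantification. Segment nuclei and cytoplasm, subtract the appropriate background from each mean, and compare treatment with vehicle across biological replicates. Present the two intensities separately alongside any ratio, because a falling nuclear value lowers the ratio even when nothing moves. Run the usual whole-cell western blot if you want to state that total METTL3 has decreased.

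**Reporting:** Describe a reduction in nuclear METTL3 without evidence of relocation. These images do not distinguish slower synthesis from faster degradation.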